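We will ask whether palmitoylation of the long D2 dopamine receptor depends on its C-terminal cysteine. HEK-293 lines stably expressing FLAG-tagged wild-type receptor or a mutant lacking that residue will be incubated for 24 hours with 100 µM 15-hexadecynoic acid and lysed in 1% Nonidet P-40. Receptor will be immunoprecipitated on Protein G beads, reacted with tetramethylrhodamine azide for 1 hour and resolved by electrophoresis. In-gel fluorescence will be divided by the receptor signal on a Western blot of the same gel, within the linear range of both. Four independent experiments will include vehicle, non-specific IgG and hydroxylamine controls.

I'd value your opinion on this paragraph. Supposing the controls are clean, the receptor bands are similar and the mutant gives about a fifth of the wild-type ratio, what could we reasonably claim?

You could reasonably claim that most palmitoylation of the long D2 receptor in HEK-293 cells depends on its C-terminal cysteine, since removing that residue lowers probe incorporation per receptor by about 80%.

The controls support each step of that reading. The vehicle control shows that fluorescence requires the probe, the IgG control shows that recovery is specific, and loss of signal with hydroxylamine indicates the thioester linkage expected of S-palmitoylation. Measuring both signals within their linear ranges, over four independent experiments, makes a fivefold difference convincing.

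One might wonder whether a day in 100 µM fatty acid analogue alters receptor abundance or delivery to the surface. Both lines receive the same treatment, however, and the receptor bands are similar, with any remaining difference in amount divided out by the ratio. You also recover receptor from a detergent lysate, which samples internal membranes as well as the plasma membrane. The feeding would have to keep the mutant selectively away from the acylating enzymes, which are found along the secretory pathway, while leaving its abundance unchanged. That is too remote to alter the conclusion.

The simplest interpretation is that this cysteine is the major palmitoylation site. The remaining fifth, if it is above background and removed by hydroxylamine, points to some acylation at other cysteines. Suitable wording would be: "Deleting the C-terminal cysteine reduced receptor palmitoylation, measured by metabolic labelling, to approximately 20% of the wild-type level."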